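A Syrian hamster with a full food hopper may stay out of hibernation for months, despite cold and short days. Cutting its ration after cold acclimation brings torpor forward, because scarcity is a strong trigger.

Two strains of cheese bacteria may likewise look identical in a self-digestion test until their plain buffer is warmed from 30 to 37 °C, possibly exposing a membrane difference. In both, mild conditions conceal what a challenge reveals.

**Worked case**

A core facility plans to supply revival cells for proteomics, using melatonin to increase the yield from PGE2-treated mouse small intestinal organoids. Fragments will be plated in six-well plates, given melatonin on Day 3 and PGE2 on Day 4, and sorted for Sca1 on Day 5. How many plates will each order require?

These recovered organoids resemble the fed hamster and the cooler buffer. Their challenge was passaging, whose activation of YAP wanes after roughly 72 hours. Any estimate that counts on melatonin's boost will leave orders short.

Melatonin increases the PGE2-induced Sca1+ fraction when added on Day 1, but not Day 3, probably by prolonging YAP activity. PGE2 alone works at both times, so obtaining some cells would conceal the loss. Pilot 500 µM melatonin on Day 1, refresh it with 500 nM PGE2 on Day 2, and sort on Day 3 beside PGE2-only wells. Younger cultures contain fewer cells, so calculate plate numbers from the live Sca1+ cells actually recovered.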